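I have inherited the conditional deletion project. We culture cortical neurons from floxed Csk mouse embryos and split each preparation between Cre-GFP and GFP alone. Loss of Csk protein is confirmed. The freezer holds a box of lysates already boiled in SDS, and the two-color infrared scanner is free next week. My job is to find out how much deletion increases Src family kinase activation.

Scanning pY416 over total Src would be quick, but both channels average the entire neuron. Csk mainly restrains kinase at the plasma membrane, so perinuclear Fyn could bury the change.

I need to isolate surface proteins with their kinases still attached. That rules out the boiled box, where those contacts are gone.

I will treat fresh, intact cultures with sulfo-NHS-biotin (0.5 mg/mL, 30 minutes, 4°C), quench with glycine, and extract in SDS-free 1% Triton X-100 with protease and phosphatase inhibitors. After clearing, I will keep an input aliquot and put the remainder on streptavidin beads. The washed beads get boiled, and their eluate runs beside the input at constant proportions within the scanner's linear range.

My readout is bead pY416 over input pY416, expressed as Cre over GFP for each embryo and tested against one. Complete deletion might activate kinase everywhere and flatten that ratio, so I will plot each signal too. This approach has support only from knockdown, so a pilot comes first.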